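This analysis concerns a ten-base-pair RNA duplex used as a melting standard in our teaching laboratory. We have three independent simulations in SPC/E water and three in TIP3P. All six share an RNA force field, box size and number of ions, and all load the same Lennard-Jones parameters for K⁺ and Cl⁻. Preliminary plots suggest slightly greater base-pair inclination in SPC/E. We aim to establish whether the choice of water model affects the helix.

We will compare the two groups directly. Such a comparison becomes ambiguous when each water model brings its own ion parameters, because the K⁺ commonly paired with SPC/E binds RNA more and can itself raise inclination. That design requires swapping ion sets between waters. Our six runs load identical ion parameters, so water is the only input that varies and there is nothing to swap.

After discarding equilibration, we will average inclination over the central six pairs of each run. We will not use end-to-end distance, which is sensitive to fraying. The water effect will be the mean of the three SPC/E runs minus the mean of the three TIP3P runs. Its standard error will be √(s₁²/3 + s₂²/3), where each s is the standard deviation among one group's run averages.

A difference clearly beyond replicate noise will be attributed to the water model. This includes any influence the water has on where the ions sit. The conclusion will apply to this duplex, force field and ion set, without ranking the models for realism.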